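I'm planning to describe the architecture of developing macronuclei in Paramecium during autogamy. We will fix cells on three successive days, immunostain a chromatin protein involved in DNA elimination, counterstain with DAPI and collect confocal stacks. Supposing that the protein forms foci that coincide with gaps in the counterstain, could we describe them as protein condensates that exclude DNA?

A claim of exclusion asks a lot of a missing signal. A gap tells you that little dye is fluorescing there, which can mean either that its target is scarce or that the target responds poorly in that setting. No amount of imaging with the same dye separates the two.

In your case, the second possibility would turn DNA-filled foci into apparently DNA-free droplets, and a fellow ciliate gives you reason to take it seriously. Tetrahymena's Pdd1p heterochromatin bodies are weak in DAPI but very bright with an anti-DNA antibody, and they contain germline-limited DNA by FISH. They are probably enriched in DNA. The discrepancy is unexplained, so for Paramecium it is only a suspicion. Some DAPI gaps, such as nucleoli, really do hold little DNA.

Test yours with an independent kind of label, since a second dye could repeat the error. Co-stain your protein with an antibody to double-stranded DNA that has no sequence preference, using different host species. Adjust permeabilization and antibody concentration until the contrast is steady, as poor penetration could also give you hollow foci. Include a DNase-treated slide and one without the DNA antibody, both of which should be blank in that channel. Then outline foci from the protein image, compare them with nucleoplasm, and run FISH for an eliminated repeat alongside. If the antibody or the probe fills the gaps, drop the claim that DNA is excluded.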